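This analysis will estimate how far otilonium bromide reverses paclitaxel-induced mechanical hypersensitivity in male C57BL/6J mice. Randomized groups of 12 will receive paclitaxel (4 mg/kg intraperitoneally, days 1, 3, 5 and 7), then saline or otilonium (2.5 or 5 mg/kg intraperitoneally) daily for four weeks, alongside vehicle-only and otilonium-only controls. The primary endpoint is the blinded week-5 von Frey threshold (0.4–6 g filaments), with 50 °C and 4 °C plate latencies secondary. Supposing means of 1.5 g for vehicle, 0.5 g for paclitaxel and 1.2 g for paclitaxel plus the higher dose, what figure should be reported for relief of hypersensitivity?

Let's put the three means on a line. Paclitaxel lowers the threshold from 1.5 to 0.5 g, a deficit of 1.0 g, and otilonium restores 0.7 g of it.

Could we be seeing sedation or clumsiness instead of relief? It would have to be enough to more than double the threshold. Otilonium is a permanently charged quaternary ammonium compound, so little should enter the brain even after injection. We also have otilonium-only mice, in which impairment that large should raise thresholds and lengthen plate latencies. That makes it an unlikely explanation.

Next we notice that 0.5 g is near our lowest filament, so some mice may be recorded at the floor. If the true paclitaxel mean were 0.3 g, we would get 0.9 divided by 1.2, or 75%, which barely changes the interpretation.

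We should report 70% reversal of mechanical hypersensitivity at 5 mg/kg, calculated as (1.2 − 0.5)/(1.5 − 0.5), alongside the group means and a confidence interval. We should state that this uses thresholds in grams and describes the week-5 effect of the daily regimen.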